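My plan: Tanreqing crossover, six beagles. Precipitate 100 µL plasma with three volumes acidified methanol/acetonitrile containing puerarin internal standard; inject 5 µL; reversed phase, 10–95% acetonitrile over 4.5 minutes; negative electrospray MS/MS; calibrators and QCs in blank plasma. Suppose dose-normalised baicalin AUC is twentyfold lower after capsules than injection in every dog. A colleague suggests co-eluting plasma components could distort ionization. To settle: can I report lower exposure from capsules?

Puerarin elutes earlier than baicalin, so it cannot correct suppression confined to baicalin's retention time. However, the calibrators are in plasma, which builds typical suppression into the curve, and each dog supplies essentially the same matrix in both periods. To create this gap, something would have to remove about 95% of the signal only after capsules, or boost it twentyfold only after injection, across the sampling times in all six dogs. Residual matrix differences are more usually tens of percent. Poor oral absorption is also expected for a polar glucuronide such as baicalin. With QCs passing, I can report roughly twentyfold lower dose-normalised baicalin exposure from capsules.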